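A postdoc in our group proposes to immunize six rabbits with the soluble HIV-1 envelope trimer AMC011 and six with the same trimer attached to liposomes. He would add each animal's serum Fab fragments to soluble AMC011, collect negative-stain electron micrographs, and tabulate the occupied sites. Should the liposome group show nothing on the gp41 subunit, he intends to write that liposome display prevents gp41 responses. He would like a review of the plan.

That sentence could declare a whole group unresponsive at a site that some of its members target. In rabbits vaccinated with AMC011, maps made on AMC011 alone miss gp41 responses that are visible on the related trimer AMC009. The added responses turn up in a sizable minority of animals, and just one in the liposome group would overturn "prevents."

The plan should grow from twelve complexes to twenty-four, with every rabbit mapped separately on each trimer. For each complex, he should leave 1 mg of Fab with 15 µg of trimer overnight and then run size-exclusion chromatography before staining. He cannot save effort by using only AMC009, which misses responses to the gp120 subunit and some to gp41.

His table should compare the two groups three ways: on AMC011, on AMC009, and on both together. The merged list is the least that each rabbit made, since other antibodies could escape both trimers. I recommend going ahead with the doubled Fab and imaging budget, and describing any remaining gp41 blanks as "not detected with these probes."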